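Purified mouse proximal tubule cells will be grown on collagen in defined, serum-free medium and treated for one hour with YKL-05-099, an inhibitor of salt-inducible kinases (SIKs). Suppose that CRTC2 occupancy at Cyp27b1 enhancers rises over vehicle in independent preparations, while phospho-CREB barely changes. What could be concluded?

Model answer: Reading a pathway from an inhibitor can mislead when the treatment also stirs up another input to the same endpoint. In mice, this drug can raise parathyroid hormone, probably adding a hormonal response to its direct one. Results differ among laboratories, so animal work calls for serial hormone measurements and a second, unrelated inhibitor.

That detour needs a source of hormone, and these cultures contain no parathyroid tissue. No such hormonal control is needed here.

The ordinary interpretation therefore stands. The drug acts on the tubule cells themselves to recruit CRTC2, with little need for additional phospho-CREB. Report this as a cell-intrinsic response, consistent with SIK inhibition releasing CRTC2 to enter the nucleus.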